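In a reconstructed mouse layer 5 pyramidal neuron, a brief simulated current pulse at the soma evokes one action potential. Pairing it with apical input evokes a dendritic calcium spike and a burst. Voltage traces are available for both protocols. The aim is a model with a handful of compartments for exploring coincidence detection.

The burst arises from an exchange. A somatic spike travels outward and helps ignite the apical calcium zone, whose current returns to drive more spikes. With too little separation, the calcium spike can fail, even with extra calcium conductance. With too much, the regions interact too weakly. Bursting therefore occupies a window of lengths.

Ordinary branch merging shortens the dendrite and can leave that window. Area correction does not change distance, so length needs its own adjustable element:

1. Retain the soma and form three dendritic cylinders in series, using radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ over each group of branches.
2. Interpose a long, narrow compartment with the dendrites' active and passive properties.
3. Scale dendritic capacitance, calcium shell depth, and all channel, pump and exchanger densities by the ratio of original to reduced dendritic area.
4. At your axial resistivity, sweep that compartment's length upward and downward, rescaling each time. A missing burst does not reveal which side of the window you are on.

This construction has qualitative support from just one Purkinje model, so accept it only if both protocols reproduce your somatic and apical traces.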